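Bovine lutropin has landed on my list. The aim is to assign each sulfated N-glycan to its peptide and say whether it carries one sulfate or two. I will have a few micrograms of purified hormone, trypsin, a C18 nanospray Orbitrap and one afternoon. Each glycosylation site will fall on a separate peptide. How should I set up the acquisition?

Confusion between sites would ordinarily be the headache, but no peptide here contains more than one.

What needs thought is that I must count a loosely held group on a molecule that I also have to smash. Knowing that the group is labile doesn't tell me when it leaves. It may come through a soft transfer and depart only under collisions, probably because those impart much more energy.

If my sulfates behave that way, fragment spectra will turn doubly sulfated glycans into singly sulfated or unsulfated ones. Retreating to negative mode would cost me good peptide sequence, perhaps for no gain in the totals.

Chondroitin sulfate glycopeptides offer a lead. Their sulfate is stripped extensively by HCD but appears largely to survive gentle positive ionization, so a single positive run can both identify and count. For N-glycans I will treat that as a hypothesis to test in my first injection.

I will use positive mode only, at about 1.8 kV, with MS1 at 120,000 resolution and HCD at 30% and 40%. Fragments will name the peptide, and the precursor mass will give the count, at 79.9568 Da per sulfate. A real singly sulfated form should generally elute apart from its doubly sulfated relative. If much of its signal follows the heavier peak exactly, I will ease the source settings and regard those first counts as minimums.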